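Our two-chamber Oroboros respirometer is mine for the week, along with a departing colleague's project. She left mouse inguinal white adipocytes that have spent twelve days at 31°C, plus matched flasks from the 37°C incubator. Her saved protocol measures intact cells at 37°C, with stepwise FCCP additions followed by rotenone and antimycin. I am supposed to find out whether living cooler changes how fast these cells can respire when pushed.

Her protocol would warm the adapted cells just as I measure them. I should still see their basal increase, around two and a half times control, but their higher uncoupled rate could vanish. I would then be tempted to write that they had spent their reserve without building capacity, when a 31°C run might show a clear gain.

So I need sessions at both 31°C and 37°C. The chambers share a temperature block, which lets me put adapted cells in one and controls in the other, using fresh samples each session. I'll recalibrate oxygen at each setting, let the cells equilibrate, and titrate FCCP to a peak in all four conditions.

From the initial and peak fluxes I'll subtract the flux remaining after the inhibitors, then divide by DNA. Reserve is the corrected peak minus corrected basal. For each parameter, I'll compare cultures within a setting and test the culture-by-assay-temperature interaction.

This behavior is known from only one laboratory, so my paired sessions must establish its size here. Until then, equal peaks at 37°C leave capacity an open question.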